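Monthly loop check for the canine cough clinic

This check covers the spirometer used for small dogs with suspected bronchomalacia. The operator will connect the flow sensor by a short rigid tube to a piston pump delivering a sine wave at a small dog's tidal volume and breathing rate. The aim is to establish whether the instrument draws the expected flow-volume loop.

Most people would simply inspect the loop, and that is right here. Loops conceal a long low-flow tail in dogs with severe bronchomalacia and expiratory effort, but a sinusoidal pump on rigid tubing has neither collapsible airways nor an abdominal push.

1. Zero the sensor, because an offset distorts volume.
2. Record ten cycles to show repeatability.
3. Compare volume and peak flows with the pump settings, since these are known.
4. Return the spirometer to service when the loop is a closed, symmetrical oval and the values meet the manufacturer's tolerances.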